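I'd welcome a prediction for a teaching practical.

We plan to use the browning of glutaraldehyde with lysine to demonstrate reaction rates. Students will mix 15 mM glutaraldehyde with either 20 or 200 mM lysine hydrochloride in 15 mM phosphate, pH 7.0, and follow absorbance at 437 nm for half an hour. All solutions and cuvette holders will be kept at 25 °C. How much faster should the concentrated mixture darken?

Uneven temperature spoils many rate practicals, but your thermostatting takes care of that.

What catches my eye is a tenfold jump with nothing in between. Many processes respond well to a moderate push and worse to a hard one, so two extremes can straddle the optimum. Lung organoids show a loosely similar pattern: the forceful recipe for changing their cell type gives strong markers but, for unknown reasons, can make intact cells hard to recover.

Your hard push is the 200 mM tube, and you should expect it to darken more slowly. Students could leave believing that lysine itself inhibits browning.

The likely explanation is that every addition of the hydrochloride also adds salt. In this mixture, the colouring rate rises to a peak near 50 mM and then falls below the 20 mM rate.

Give the class 20, 50, 100, 150 and 200 mM, all adjusted to pH 7.0. Add a tube of 50 mM plus 150 mM NaCl. If its curve moves towards the 200 mM curve, salt is contributing. Have them read every five minutes to compare speeds, then again after 24 hours, when 100–200 mM should agree, so that they judge rate and final conversion separately.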